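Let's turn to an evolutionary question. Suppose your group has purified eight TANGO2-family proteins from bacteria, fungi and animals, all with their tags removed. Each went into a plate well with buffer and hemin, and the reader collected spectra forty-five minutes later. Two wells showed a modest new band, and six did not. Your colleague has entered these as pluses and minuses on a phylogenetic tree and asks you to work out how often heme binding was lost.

Retest all eight for six hours in the dark, with and without 5 mM fresh dithiothreitol, before you count a single loss. Your reconstruction depends on those minuses, and some may simply be slow binders. Offer this family ferric hemin and you may wait beyond four hours for the Soret peak. Supply the reductant and it can arrive earlier and stand taller. We know that timing mostly from a single bacterial member, which is why you follow each protein yourself.

Use protein and fresh hemin at 10 µM apiece, at 20 °C. Take spectra straight away, at thirty minutes and then hourly. Keep each component alone under both conditions for just as long, because dithiothreitol can affect heme by itself, and subtract those buffer-corrected spectra. You are looking for growth near 412 nm that a nonbinding protein doesn't show. Titrate only once you know where it levels off, and try anaerobic dithionite on the remaining negatives.

Now rescore your tree. Remember that it describes binding in a tube, and that transport in cells needs its own evidence.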